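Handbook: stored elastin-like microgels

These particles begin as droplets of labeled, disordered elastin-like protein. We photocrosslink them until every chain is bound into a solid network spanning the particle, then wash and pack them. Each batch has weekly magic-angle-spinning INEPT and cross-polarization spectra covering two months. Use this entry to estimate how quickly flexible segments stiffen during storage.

Most people would first fit an INEPT decay, which is right here. Aging droplets with liquid interiors can gain signal despite accumulating solid, probably through faster tumbling, but our crosslinked chains cannot tumble freely.

1. Integrate identical regions so that sessions are comparable.
2. Fit area = plateau + amplitude × exp(−kt) against storage time t, because k gives the apparent stiffening rate.
3. Fit cross-polarization separately, because some segments escape both measurements.
4. Check your residuals and linewidths, since aging results vary between laboratories.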